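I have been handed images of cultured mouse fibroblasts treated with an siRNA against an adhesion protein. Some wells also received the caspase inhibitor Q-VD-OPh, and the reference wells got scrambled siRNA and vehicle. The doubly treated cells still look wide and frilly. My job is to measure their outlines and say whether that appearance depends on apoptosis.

I can't assume the inhibitor leaves morphology alone. In fly gut stem cells, the apoptosis blocker DIAP1 can increase size by itself, and larger cells have more convoluted edges. I don't know whether either effect carries over, so I'll request scrambled-siRNA wells with inhibitor. Only spreading beyond those wells will count as persistent enlargement. Then I'll plot 4π × area/perimeter² against area. If it trends and the groups differ in size, I'll compare similarly sized cells, with independent cultures as replicates. Otherwise I might mistake ordinary large-cell frills for a defect.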